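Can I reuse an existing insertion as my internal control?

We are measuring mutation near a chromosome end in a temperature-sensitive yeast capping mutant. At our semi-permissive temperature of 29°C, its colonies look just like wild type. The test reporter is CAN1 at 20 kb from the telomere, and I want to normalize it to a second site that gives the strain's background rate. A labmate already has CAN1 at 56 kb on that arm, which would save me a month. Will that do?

Build a control more than 90 kb from the telomere, and treat 56 kb as another test site. Even when colonies look normal, a minority of cells can carry hypermutable single-stranded DNA extending past 70 kb. Expect roughly a fourfold increase around 50 kb, fading out by about 90 kb. Normalizing to your labmate's site could therefore hide most of your effect. These distances rest on one allele and one arm, so compare mutant with wild type at each position and check that their rates match at the new control.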